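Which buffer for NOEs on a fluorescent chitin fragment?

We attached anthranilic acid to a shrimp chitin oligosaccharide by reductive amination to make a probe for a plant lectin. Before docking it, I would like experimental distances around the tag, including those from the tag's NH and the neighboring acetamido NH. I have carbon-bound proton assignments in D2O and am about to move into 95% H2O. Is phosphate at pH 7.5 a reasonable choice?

Titrate before committing, and go all the way from pH 6 to about 10, with small increments past 8.5. Textbook exchange rates point to roughly your value, but the tag's NH can remain broad there, probably through protonation, and the opened sugar's amide can persist beyond 9. Expect something near 9.4, although that figure comes from a single hyaluronan derivative and chitin may differ.

Watch both protons at your acquisition temperature and choose the pH that most favors the poorer one. Before docking, confirm that proton and carbon shifts match those at pH 6. Otherwise you may be docking an alkaline conformation.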